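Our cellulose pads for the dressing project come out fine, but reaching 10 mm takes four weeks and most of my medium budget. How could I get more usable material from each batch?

I'd start by matching medium depth to pad thickness and making the medium cheaper. Cellulose forms at the air surface, so extra depth gives diminishing returns. Try 15, 20 and 30 mm fills alongside your usual one, measuring thickness twice weekly. Growth often slows after two weeks, so your last fortnight may add little.

These changes are also worth testing, in this order:

- Add 1% ethanol after autoclaving, which improves yield in many strains. If the pH falls below about 3.5, buffer the medium or replace half the glucose with glycerol to limit gluconic acid.
- Halve or omit the peptone if you use HS, since it and yeast extract dominate the cost. Corn steep liquor is cheaper, but more variable and harder to wash out.
- Use a fresh 10% inoculum raised from frozen stock, at 28 to 30°C, to shorten the lag.
- Start shallow and add about 1 mm of medium daily. Feeding can submerge a floating pad and create layers that peel apart, so first let it grow into stainless steel mesh fixed at the starting surface. Openings near 1 mm grip yet release with little loss. Cut a pad to check cohesion.
- Grow in pad-sized containers, or cut squares from rectangular trays, to eliminate offcuts.

Run duplicates and compare cost per usable pad, rechecking absorbency, wet strength and endotoxin after any recipe change.

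Do check whether you need 10 mm at all. Many cellulose dressings are only a few millimetres thick, and harvesting at 3 to 5 mm could double your output.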